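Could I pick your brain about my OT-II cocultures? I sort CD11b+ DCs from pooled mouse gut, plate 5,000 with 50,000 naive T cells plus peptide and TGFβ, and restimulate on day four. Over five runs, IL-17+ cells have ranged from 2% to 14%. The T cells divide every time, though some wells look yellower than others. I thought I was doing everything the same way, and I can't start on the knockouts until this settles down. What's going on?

My best bet is that your DC mixture varies between sorts. Gut CD11b+ gates can include macrophages and both CD103+ and CD103− DCs, which differ in Th17 induction. Plot their proportions against IL-17 for your five runs, if those markers were included.

- Exclude CD64+ cells, sort defined subsets, and keep small intestine and colon separate. In colon, also require CD26, since CD64−CD14+CD26− macrophages can pass as DCs and induce Th17 poorly. Don't dump all CD14+ cells, which include Th17-inducing DCs.
- Yellowing suggests uneven growth or evaporation, though check for bacteria. Use 200 µl in inner wells, with one serum lot and single-use TGFβ aliquots.
- Memory T cells can inflate IL-17, so sort CD44-low CD62L-high CD25− cells.

Next run, include splenic DCs with 20 ng/ml IL-6 and 1 ng/ml TGFβ. If that control also swings between runs, suspect the T cells, medium or restimulation. Some variation will remain, so compare knockouts with littermates on the same plate.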